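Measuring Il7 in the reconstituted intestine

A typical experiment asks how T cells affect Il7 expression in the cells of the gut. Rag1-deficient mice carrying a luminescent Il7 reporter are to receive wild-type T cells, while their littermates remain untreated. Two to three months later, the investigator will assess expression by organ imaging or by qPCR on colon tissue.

Transfer thins the colon wall and lowers intestinal reporter light, but modestly raises colonic Il7/β-actin. Light is a total and qPCR is a ratio, so neither alone gives expression per cell. The higher ratio could reflect increased expression, an altered cell mixture or a shift in β-actin; the matter is unresolved. Because findings vary among laboratories, test whether the readouts diverge in your animals. At a single time point, image each excised colon, then sample it for histology and qPCR with two additional validated references. Present light and relative mRNA separately, beside epithelial size.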